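Under the microscope, broth-grown Candida yeast lacking one wall-cutting enzyme hang together in chains. A cytometer records each chain as one very bright cell, and excluding the chains may leave an unrepresentative sample. On a nutrient-poor agar, for unknown reasons, the cells separate. In general, unresolved groups inflate per-unit measurements, and the surroundings can decide whether groups form.

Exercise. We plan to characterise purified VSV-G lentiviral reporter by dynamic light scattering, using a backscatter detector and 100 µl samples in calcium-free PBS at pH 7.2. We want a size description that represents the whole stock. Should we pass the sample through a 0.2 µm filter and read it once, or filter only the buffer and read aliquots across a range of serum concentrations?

Solution. Virions correspond to cells, and virion clusters to chains. Clusters make the diameter read high, but filtering them out resembles excluding the chains. It can remove half the capsid protein, leaving a tidy trace that misdescribes the stock. Unlike the yeast, the virions need no regrowth to separate.

Take the second way. When serum is scarce relative to virus, this vector self-aggregates, so expect a main peak near 400-500 nm. Add serum up to 10% at several vector dilutions, keeping the pH below 7.4 and including virus-free blanks. The large peak should give way to one near 60-100 nm. Because serum also scatters there, filter a spare aliquot afterwards. Retained signal supports true dispersal. Report both states, with their serum content.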